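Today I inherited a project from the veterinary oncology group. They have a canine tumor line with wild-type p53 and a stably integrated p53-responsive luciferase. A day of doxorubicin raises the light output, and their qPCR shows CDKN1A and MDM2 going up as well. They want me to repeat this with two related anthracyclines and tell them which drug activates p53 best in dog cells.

I can't rank these by brightness yet. Doxorubicin and other nucleosome-destabilizing intercalators can drive an integrated reporter with no p53 present. At least one intercalator does this to native targets too, so the qPCR could share the error.

What I need most is a matched knockout. I'll pool clones, confirm that p53 is absent after treatment, and run both assays in both genotypes at closely spaced doses. Etoposide, which breaks DNA but spares nucleosomes, should light up only the wild type. Aclarubicin should light up both.

After correcting for cell number and checking that readings exceed background, I'll calculate treated divided by vehicle and treated minus vehicle. The knockout baseline may be hundreds of times lower, so ratios alone could mislead me.

If induction disappears, I can credit p53. If it survives, some is p53-independent, and I'll examine histone loss alongside DNA damage markers.

The evidence comes from a few human lines, and labs disagree, so these controls must tell me whether it applies to dogs. For now I'll write "p53 dependence untested."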